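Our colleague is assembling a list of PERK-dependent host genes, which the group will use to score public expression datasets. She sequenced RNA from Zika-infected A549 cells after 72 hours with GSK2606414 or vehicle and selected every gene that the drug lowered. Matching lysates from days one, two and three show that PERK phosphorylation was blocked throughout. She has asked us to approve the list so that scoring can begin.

The list may include IRE1α-dependent genes, and every later score would inherit that error. Under these conditions, the compound can also weaken IRE1α phosphorylation on days two and three, despite sparing it on day one.

Before approval, she should reprobe all three days for phosphorylated and total IRE1α beside PERK, comparing each ratio with its vehicle control. Spliced XBP1 reads cannot settle this, because splicing fades while the sensor remains phosphorylated. If the ratio falls, she should call the genes "GSK2606414-sensitive" until PERK depletion confirms them. Simply using less drug is unlikely to help.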